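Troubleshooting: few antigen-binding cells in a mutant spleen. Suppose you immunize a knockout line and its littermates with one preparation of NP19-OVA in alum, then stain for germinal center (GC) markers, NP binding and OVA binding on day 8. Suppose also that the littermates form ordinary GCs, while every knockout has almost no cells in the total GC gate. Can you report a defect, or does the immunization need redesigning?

Look at total GC size before the antigen gates. A dense conjugate causes trouble when GCs form and the question is how two specificities divide them. NP19-OVA leaves so few OVA binders that a mutant with exaggerated dominance can resemble its controls. That situation calls for NP3-OVA and NP9-OVA.

Here the knockouts lack nearly the whole GC compartment. The difference is already visible, and the responding littermates show that the preparation works. Balancing the specificities is unnecessary for reading it.

Check viability and gating as you normally would. For each mouse, express GC B cells as a percentage of B cells, then multiply their fraction of live cells by the live splenocyte count to obtain a number per spleen. Compare both measures between genotypes. Leave out the knockout NP-to-OVA ratios, which would rest on too few events to be useful.

Keep the immunization as designed, and report a defective day 8 GC response to this antigen.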